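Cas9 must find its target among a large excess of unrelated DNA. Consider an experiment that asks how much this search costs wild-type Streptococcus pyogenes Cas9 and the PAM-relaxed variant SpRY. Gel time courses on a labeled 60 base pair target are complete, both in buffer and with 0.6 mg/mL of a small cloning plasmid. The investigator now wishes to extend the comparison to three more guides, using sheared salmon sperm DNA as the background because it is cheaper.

Equal masses of different competitors need not inhibit equally. At this dose, sheared genomic DNA can hold wild-type near one-fifth cleavage, with a fast-phase rate resembling that in plasmid, and leave relaxed variants at baseline. The cause is unresolved, so titrate each competitor separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Sample from seconds to two hours. Fit the fraction of total target cleaved to one or two exponentials, and report freely fitted amplitudes alongside rates, because endpoint normalization conceals the loss. Compare enzymes at a dose where all give measurable product.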